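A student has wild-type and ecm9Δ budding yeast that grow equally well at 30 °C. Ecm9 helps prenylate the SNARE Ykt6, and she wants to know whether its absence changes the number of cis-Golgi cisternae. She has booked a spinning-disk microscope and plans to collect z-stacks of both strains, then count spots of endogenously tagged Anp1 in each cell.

A cisterna is counted only when its marker exceeds the detection threshold. Thus, spots = cisternae × fraction detected, and spot ratios equal cisterna ratios only if that fraction matches between strains. Anp1 depends on recycling and is depleted from ecm9Δ Golgi, so the fraction may fall. Counting also requires a viable strain, and tagged Anp1 appears poorly tolerated here, although lethality is unproven. Both requirements point outside the impaired pathway. Start with Yol107w-3×EGFP, which both strains tolerate. Check cis localization against Anp1 in wild type, and compare total and punctate fluorescence before counting.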